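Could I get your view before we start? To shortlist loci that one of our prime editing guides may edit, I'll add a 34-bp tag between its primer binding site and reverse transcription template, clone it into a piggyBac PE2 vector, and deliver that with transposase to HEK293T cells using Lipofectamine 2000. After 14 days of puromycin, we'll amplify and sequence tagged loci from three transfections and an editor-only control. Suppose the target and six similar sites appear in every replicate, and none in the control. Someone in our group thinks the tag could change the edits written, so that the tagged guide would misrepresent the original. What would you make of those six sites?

Your colleague is right that the tagged guide writes a different product, and a 34-base insertion can change both editing efficiency and mismatch repair. However, where editing starts depends mainly on the spacer, the PAM and pairing with the primer binding site, and you have changed none of these. The template's homology is also retained. To spoil a shortlist, the tag would have to redirect the editor to loci the original cannot engage. It is much more likely to shift frequencies among the same loci, perhaps losing some weak ones.

I also considered the integrated guide cassette, which carries the tag and is absent from your editor-only control. It will yield reads, but their tags are flanked by guide and vector sequence. Scattered piggyBac insertions would not recur at the same six target-like sequences in three separate transfections. Genuine junctions should sit at the predicted nick, three bases upstream of the PAM.

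I would treat all six as credible, guide-dependent off-target candidates and go ahead. Follow up by amplicon sequencing those loci in cells given the untagged guide, since tag counts won't tell you its editing rates or prove that the list is complete.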